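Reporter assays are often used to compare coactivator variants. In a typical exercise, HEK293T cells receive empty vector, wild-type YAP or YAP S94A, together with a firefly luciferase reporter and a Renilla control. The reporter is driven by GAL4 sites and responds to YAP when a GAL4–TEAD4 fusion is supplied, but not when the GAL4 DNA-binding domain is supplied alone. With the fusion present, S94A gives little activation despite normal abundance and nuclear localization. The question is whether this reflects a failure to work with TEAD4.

The interpretation of an inactive mutant depends on how many routes lead to the readout. S94A weakens YAP's association with serum response factor (SRF) as well as with TEAD. For an endogenous gene such as IL6, or a phenotype such as sphere formation, either partner might be responsible. A TEAD requirement must then be tested by depleting TEAD in cells expressing wild-type YAP.

In this exercise, the route is already known. YAP activates the reporter only when TEAD4 is tethered to it. The cells' own SRF is equally available with the GAL4 domain alone, and it supports no response. The standard comparison is sound, and no knockdown is needed.

Divide firefly by Renilla activity in each well, after checking that Renilla is reasonably steady across conditions. Express each value relative to the wells containing the fusion and empty vector, and compare wild-type YAP with S94A across independent transfections. Low activation by the mutant shows that it is defective in coactivating TEAD4. State the conclusion for this reporter, since other YAP responses need their own tests.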